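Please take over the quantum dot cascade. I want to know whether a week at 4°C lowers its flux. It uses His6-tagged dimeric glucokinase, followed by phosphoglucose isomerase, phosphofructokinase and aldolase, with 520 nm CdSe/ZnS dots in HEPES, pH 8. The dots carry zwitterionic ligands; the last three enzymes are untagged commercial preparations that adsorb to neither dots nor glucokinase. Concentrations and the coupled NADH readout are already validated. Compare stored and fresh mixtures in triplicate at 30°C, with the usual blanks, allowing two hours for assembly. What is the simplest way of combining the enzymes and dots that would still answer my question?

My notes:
I need to decide whether order of addition matters here. Glucokinase is a dimer, so it carries two His6 tags and could bridge dots through their zinc-rich shells. If several tagged enzymes were competing for the surface, whichever went in first might take the sites or build clusters that excluded the others. Here only glucokinase binds. The other three stick to neither it nor the dots, so staged additions have no arrangement to control. Any bridging should happen similarly in both arms at the same ratio, and further clustering during the week is part of the storage effect.

The commercial enzymes bring their formulations along, possibly ammonium sulfate, glycerol or a little chelator. Those could affect colloidal stability or tag binding, but zwitterionic coatings tolerate salt well, and the working concentrations are already validated. Using the same preparations puts the same additives in both arms, so I see no case for desalting.

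Phosphofructokinase gives me brief pause, because some forms dissociate and lose activity when cold and dilute. That is favoured by mildly acidic conditions, whereas HEPES at pH 8 drifts slightly upward on cooling. Besides, if the enzyme does fade, that is a true loss of cascade flux. I have been asked whether flux falls, and identifying the responsible component is a separate job. Ageing of the detection reagents would mislead me, but they go in with the substrates at assay time.

One tube per replicate will do, and I am quite sure nothing more elaborate would improve the answer. I will combine all four enzymes in HEPES, add the dots, mix and allow two hours for assembly. Three such mixtures go to 4°C for a week. On day seven I will make three more identically from the same stocks, kept under their normal storage conditions, bring all six to 30°C, and start them with substrates and coupling reagents alongside the usual blanks. The comparison is their steady NADH slopes.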